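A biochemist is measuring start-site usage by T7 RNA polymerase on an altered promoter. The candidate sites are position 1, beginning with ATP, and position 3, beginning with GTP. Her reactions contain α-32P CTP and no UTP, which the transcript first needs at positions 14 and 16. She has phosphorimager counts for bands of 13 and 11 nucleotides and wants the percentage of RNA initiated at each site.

A chain begun at s and stopped before p contains p − s nucleotides. The first stop therefore yields lengths of 13 and 11. Yet contaminating UTP or misincorporation can let downstream chains reach the second stop, giving 16 − 3 = 13. Crediting the entire longer band to position 1 thus gives only an upper limit.

To observe downstream chains alone, run an otherwise identical reaction labeled with γ-32P GTP. Avoid phosphatase, and check for kinase activity with an inactive-polymerase control. Each chain carries one label, so the long-to-short signal ratio, r, counts escaped chains per stopped chain. No general leak rate is established, so r must be measured.

Now divide the body-labeled short signal by its labeled phosphate count to obtain S. Escaped chains amount to rS, making downstream RNA D = S(1 + r). If each carries n labeled phosphates, they contribute rSn to the long signal, L. The remainder comes from upstream chains with m labeled phosphates each, so U = (L − rSn)/m.

Position 1 accounts for 100U/(U + D) percent, provided both starts turn over similarly and few chains pass the second stop.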